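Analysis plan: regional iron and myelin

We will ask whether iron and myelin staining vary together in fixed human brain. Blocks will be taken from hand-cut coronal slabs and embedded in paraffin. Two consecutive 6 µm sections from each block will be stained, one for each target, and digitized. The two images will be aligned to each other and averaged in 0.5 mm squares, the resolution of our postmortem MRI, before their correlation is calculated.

Consecutive sections come off the microtome as neighboring shavings of one block, and each stretches somewhat during mounting. Depth correction matters when a hand-cut slab face is matched to an MRI volume, where it generally follows a curved surface. Our paired images, however, lie only 6 µm apart, far less than a voxel, and show effectively the same anatomy whatever the slab's shape. We will therefore use ordinary in-plane registration, confirm the overlay of tissue boundaries, and correlate the averaged values without fitting through-plane displacement.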